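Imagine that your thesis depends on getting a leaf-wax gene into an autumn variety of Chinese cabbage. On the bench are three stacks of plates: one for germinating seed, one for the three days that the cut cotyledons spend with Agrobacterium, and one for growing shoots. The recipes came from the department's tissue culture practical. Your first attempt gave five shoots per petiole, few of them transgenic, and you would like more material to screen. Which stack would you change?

Most of you will point to the second or third, since that is where the bacteria arrive and the shoots appear. Start with the first. Exposure to Agrobacterium commonly costs about half of an explant's shoots. Tenoxicam, a drug that quiets plant immunity, can win some back, but timing decides whether it works. You include it at 50 µM while the seeds germinate, and you use none afterwards. Your five shoots might then become about seven. Put the same dose into either later stack and you should expect no improvement. Perhaps the defences must already be down when the bacteria land, though we do not know that.

Now look at the third stack. Its hormones were chosen for uninfected tissue, and infection shifts the auxin optimum up. Leave cytokinin alone, pour a rising NAA series beginning at the practical's concentration, and judge it with inoculated petioles.

This advice on tenoxicam rests on little evidence, so grow solvent-treated seedlings too. Score both groups at 25–30 days, and tally transgenic shoots separately, because extra shoots do not guarantee extra lines.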